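Paired pipette recording is meant to count working connections between neurons. In rat hippocampal slices it can miss many, possibly because nucleotides leaking from the pipettes quieten synapses beforehand. The traces still look excellent. Any method that bathes its subject in something active may deliver good data on an altered state.

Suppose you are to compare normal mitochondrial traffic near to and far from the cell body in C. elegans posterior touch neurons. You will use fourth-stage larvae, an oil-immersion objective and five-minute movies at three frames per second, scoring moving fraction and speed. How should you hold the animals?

A paralytic bath, like pipette solution, would act before recording starts and could bias every movie. Both regions would then describe a drugged axon, and movers in either could be too common and too slow.

Specifically, 3 mM levamisole approximately doubles the overall moving fraction, compressed or not, while anterograde speed falls by around a quarter. Nobody knows why.

1. Hold about fifteen larvae under a microfluidic membrane at constant pressure, without drug.
2. Score displacements of at least 0.6 μm over five frames, confirming that jitter is smaller.
3. Report each animal's moving fraction separately from its speed in each direction.
4. If levamisole is unavoidable, calibrate drug alone and drug plus membrane against this baseline, fix dose and exposure, and keep those recordings separate.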